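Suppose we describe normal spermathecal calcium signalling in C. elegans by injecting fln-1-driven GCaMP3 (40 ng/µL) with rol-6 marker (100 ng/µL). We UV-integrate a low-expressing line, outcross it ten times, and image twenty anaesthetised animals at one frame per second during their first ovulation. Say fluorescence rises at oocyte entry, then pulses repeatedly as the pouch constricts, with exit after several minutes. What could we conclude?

Let's start with what GCaMP3 needs. It was developed for neurons and relies on near-neutral cytosol, calcium changes around its submicromolar affinity, signals slow enough to follow, and cells that keep their shape. Spermathecal cells should meet the first two conditions, and one frame per second can follow pulses lasting several seconds.

Shape is the exception, since constriction could concentrate fluorescence without any calcium change. But stretching at entry should thin the tissue, whereas we see brightening. Summing over the whole organ also limits this effect, so geometry is more likely to distort amplitudes than to create the sequence.

Could the sensor buffer calcium or disturb calmodulin signalling? To invalidate our description, it would have to alter contraction appreciably, and we would expect stalled or trapped oocytes. We have a low-expressing line that constricts and completes transit in several minutes, as normal animals do. Slight blunting is plausible, but serious disruption is unlikely.

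So we can reasonably conclude that normal first ovulation, under these imaging conditions, involves a calcium rise at oocyte entry followed by repeated pulses accompanying constriction and exit. That gives us a sound baseline for mutants. It fits stretch-triggered calcium driving contraction, although establishing causation would require perturbing the signal.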